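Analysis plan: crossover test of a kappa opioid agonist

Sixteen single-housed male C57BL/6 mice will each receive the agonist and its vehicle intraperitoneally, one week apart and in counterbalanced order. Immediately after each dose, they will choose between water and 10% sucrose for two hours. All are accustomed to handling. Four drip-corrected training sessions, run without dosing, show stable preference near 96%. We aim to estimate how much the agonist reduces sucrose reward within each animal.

A direct comparison with training could report anhedonia where there is only extra water drinking. An unfamiliar injection, even of vehicle, can raise water intake in handled mice while sucrose intake barely moves, lowering 100 × sucrose / (sucrose + water). Counterbalancing spreads this response across treatments but does not remove it.

We will therefore reserve about two weeks before period one for vehicle injections on consecutive days, each immediately followed by a drinking session. Because the response can persist when injections are spaced out, this routine will continue through washout.

Dosing will begin after three consecutive injected sessions with water and preference inside their training ranges. This criterion is unvalidated, so we will also inspect each mouse's water trend. Steady sucrose or total intake will not qualify an animal.

Each period's baseline will be its last preceding vehicle sessions. We will compare drug and vehicle within mice, accounting for period, and analyze both volumes before preference. A rise in water under both treatments will prompt further habituation and a retest. Lower preference with unchanged sucrose intake will not be reported as reduced reward.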